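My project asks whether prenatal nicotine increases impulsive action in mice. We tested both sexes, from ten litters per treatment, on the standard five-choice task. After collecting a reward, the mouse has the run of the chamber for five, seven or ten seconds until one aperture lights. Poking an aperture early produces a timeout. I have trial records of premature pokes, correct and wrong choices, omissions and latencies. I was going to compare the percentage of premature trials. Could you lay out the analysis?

Premature aperture pokes are the appropriate outcome here. Counting only completed responses can understate impulsivity when an animal must hold its snout in a port, because it can withdraw and return without reaching a response location. Your mice have no position to hold, so there are no such withdrawals to score. Proceed with the usual analysis.

1. Set session inclusion rules with treatment labels hidden, and check the records for sensor faults. Exclude correction trials if your program uses them.

2. For each mouse, calculate 100 × premature trials / (premature + correct + incorrect + omitted trials). This keeps mice that run more trials from appearing more impulsive.

3. Plot that percentage at each scheduled delay. Keep the three delays separate, because easy, short waits can dilute an effect at longer ones.

4. Test treatment, delay and their interaction. A binomial mixed model of the underlying counts can include sex, with random effects for litter and mouse. Litter matters because nicotine was given to the mother. Confirm that a few extreme mice do not account for the result.

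5. Compare completed trials, accuracy and mean response latencies to screen for differences in learning, motivation or movement. Add an independent activity test if you need to separate impulsivity from hyperactivity.

6. Examine attention separately through wrong choices and omissions. If those are rare, calculate reaction-time skewness for each mouse and delay as n × Σ(x − mean)³ / [(n − 1)(n − 2)s³]. Here x is a reaction time, n is the number of trials and s is the sample standard deviation. Verify that a high value does not come from one slow trial.

7. Report the treatment difference in premature responding at each delay, with confidence intervals, as your measure of impulsive action in this task.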